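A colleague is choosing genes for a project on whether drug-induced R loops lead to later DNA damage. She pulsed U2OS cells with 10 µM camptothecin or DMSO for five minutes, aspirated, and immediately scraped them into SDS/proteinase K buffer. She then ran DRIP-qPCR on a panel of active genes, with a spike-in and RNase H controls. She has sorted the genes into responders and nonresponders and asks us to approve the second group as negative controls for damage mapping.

The negative controls cannot be approved yet, because this harvest can make a responding gene look unresponsive. When the SDS arrived, topoisomerase I was still trapped on cut DNA near the induced hybrids. Denaturing it made those nicks permanent, which appears to let hybrids unwind during extraction. Brief gains can vanish and lasting ones shrink. Damage at a misclassified gene would then be wrongly called independent of R loops.

Her controls offer no protection. DMSO samples carry few such nicks, the spike-in tracks immunoprecipitation efficiency, and RNase H tests only the signal that remains.

She should rebuild the list from cells that have had time to reseal their DNA.

1. End the pulse by removing the drug and rinsing with warm PBS.
2. Incubate every dish, including DMSO dishes, in warm drug-free medium for 15 minutes at 37°C. This is the change that matters most.
3. Aspirate, add room-temperature SDS/proteinase K buffer, and scrape.
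4. Extract as before, adding the hybrid-containing spike-in ahead of immunoprecipitation.
5. Divide each gene's percent input by the spike-in's, then divide treated by DMSO. Record both pulse and recovery times.

The interval rests on selected loci in human cancer lines, and the role of nicks is inferred, so she should keep an immediate-lysis arm for comparison. To check resealing, she should lyse parallel dishes in 1% SDS without proteinase K, sonicate, and precipitate on ice with 0.1 volume of 2.5 M KCl. Quantifying her genes in the washed, deproteinized pellet will show whether trapped complexes remain. If they do, she should find the shortest recovery that brings them near baseline, since hybrids may also decay.

Finally, she should check her candidates by ChIP of inactive RNase H1 in cells crosslinked at five minutes. Genes that stay flat both there and in post-recovery DRIP are defensible negative controls.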